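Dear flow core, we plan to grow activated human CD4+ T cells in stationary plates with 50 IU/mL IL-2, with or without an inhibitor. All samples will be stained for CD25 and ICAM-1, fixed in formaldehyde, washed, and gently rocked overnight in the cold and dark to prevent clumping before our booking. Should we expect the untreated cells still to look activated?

Thanks for the details. A step meant only to keep cells apart can sometimes change their biology too, and so distort a baseline. In living activated CD4+ cultures, days of agitation can lower both of your markers despite IL-2, possibly by interrupting signals within clusters. Labs' results are mixed, so that is something to check whenever you culture on a rocker.

Such a response takes cells that can still signal and regulate their surface proteins. Yours will be stained and fixed before they move, so their activation state can no longer change.

Expect the untreated cells to show the activation they had at harvest. Bring your usual controls, and compare inhibitor with untreated samples as planned.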